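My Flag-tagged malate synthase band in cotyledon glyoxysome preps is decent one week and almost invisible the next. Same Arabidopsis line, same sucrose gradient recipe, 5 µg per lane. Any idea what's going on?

I'd suspect the developmental stage of the seedlings first. Malate synthase peaks around two to three days after germination, then is degraded as the cotyledons green and glyoxysomes become leaf peroxisomes. A day's difference, or some extra light, can change the band a lot, and a constitutive promoter won't protect the protein from that turnover.

Use one seed batch, stratify for three days, give about six hours of light to synchronise germination, then grow in darkness at 22 °C. Harvest at the same hour, starting with day three, and keep the sucrose in the medium constant, since it affects reserve mobilisation. A small time course of total extracts from days two to six will show you how wide your window is.

The next candidate is variable recovery. Glyoxysomes break easily and the band can shift between fractions, so 5 µg may contain quite different amounts of them each week. Chop fresh tissue in cold buffer for a fixed time, resuspend gently, check the sucrose with a refractometer and collect the whole gradient. Sucrose can also skew protein assays, so use a matched blank. Less likely is proteolysis during the prep, suggested by smaller bands, which calls for fresh inhibitors and getting aliquots promptly into hot sample buffer.

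The quickest test is to run leftover good and bad preps on one gel, with their total extracts if you have them, and probe for Flag and catalase. If the preps now look alike, the variation was in the blotting, so stop reusing antibody and check transfer. Weak Flag in the bad week's total points to the seedlings. Similar totals with both proteins down in the fraction point to recovery, while normal catalase with Flag lost only from the fraction suggests degradation or leakage.

Freeze single-use aliquots of your next good prep as a standard for every blot. If yields remain erratic, a crude organelle pellet is more reproducible whenever you can spare the purity.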